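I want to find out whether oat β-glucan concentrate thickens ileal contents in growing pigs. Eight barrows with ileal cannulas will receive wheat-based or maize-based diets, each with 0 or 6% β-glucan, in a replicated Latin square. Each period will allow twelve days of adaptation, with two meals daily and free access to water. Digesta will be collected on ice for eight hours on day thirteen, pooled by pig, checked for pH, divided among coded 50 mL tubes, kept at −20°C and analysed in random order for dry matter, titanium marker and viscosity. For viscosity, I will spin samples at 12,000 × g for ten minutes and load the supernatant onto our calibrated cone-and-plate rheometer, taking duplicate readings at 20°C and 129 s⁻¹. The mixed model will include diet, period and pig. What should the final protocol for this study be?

Eight pigs in two four-period squares give me eight observations per diet, which should be ample for an effect likely to be severalfold. Twelve days is many gut transits, so carryover is unlikely, and eight hours covers most of a meal's passage. Wheat arabinoxylan will raise the baseline, but each cereal has its own control. Reading at 20°C and one shear rate won't reproduce conditions in the gut, though it gives a fair comparison.

I am less comfortable with the freezer. If about 70% of dry matter disappears before the cannula and digesta are about 10% dry matter, 6% in the feed could become 2% in the liquid. Allowing for purity, degradation and incomplete dissolution, I might have 0.5 to 1%. That is around where long β-glucan chains entangle and viscosity can rise with the third or fourth power of concentration, so losing a fifth of the dissolved polymer could halve my reading.

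A 50 mL tube takes hours to freeze at −20°C, concentrating the polymer between ice crystals, where it can form aggregates that may not redissolve. My spin would then discard them. Thawing also gives microbial and cereal enzymes time to cut chains. I can't predict the size of the loss, but it would fall mainly on the supplemented diets and could shrink the very difference I want, unnoticed by coding or duplicates. Holding on ice is a smaller risk, since it slows enzymes without concentrating anything. Avoiding the freezer means handling only eight pools per period, about two hours' work.

I will keep the design but measure viscosity on fresh, never-frozen digesta on day thirteen. Straight after pooling and checking pH, I will spin a coded aliquot cold at 12,000 × g for ten minutes and take duplicate readings at 20°C and 129 s⁻¹, in random order. Tubes for dry matter and titanium can go to −20°C, and the mixed model stays as planned.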